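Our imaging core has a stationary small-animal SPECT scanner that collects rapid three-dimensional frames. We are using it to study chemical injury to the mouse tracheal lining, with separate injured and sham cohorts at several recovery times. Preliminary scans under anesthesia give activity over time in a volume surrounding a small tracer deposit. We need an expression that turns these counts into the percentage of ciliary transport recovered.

Deposit the tracer and scan immediately after euthanasia, at 37°C, in every cohort. The reason follows from what removes counts.

Let N(t) be the activity remaining in the volume. Percent cleared is P(t) = 100 × (1 − N(t)/N(0)). Its initial slope, S(c, a), depends on ciliary activity c and expiratory airflow a. No scanner can tell from lost counts which force was responsible.

If the forces added, S(c, a) would equal S(c, 0) + S(0, a), and subtraction would work. However, airflow adds little to healthy cilia while substituting substantially for failed ones. Expect breathing alone to support about half of normal clearance after ciliated cells are stripped, and about four-fifths when cilia are present but immotile. There is no constant to remove, and an unrepaired trachea can look partly recovered.

We must therefore make a zero experimentally. Cilia keep beating after death, so S(normal, 0) stays near the live value, while S(0, 0) is approximately zero. This gives:

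Ciliary transport (%) = 100 × S(injured, 0)/S(sham, 0).

To obtain those slopes:

1. Overdose with ketamine/xylazine, verify death, and proceed promptly on a fixed schedule with the airways intact.
2. Maintain a horizontal body at 37°C, including inside the scanner.
3. Position subcutaneous radioactive markers for alignment, then slowly deliver about 150 nL (about 10 µCi) of technetium-99m sulfur colloid near the carina.
4. Start within about 30 seconds and acquire for 15 minutes, excluding the stomach. Confirm that short frames contain enough counts.
5. Fit P(t) over the early linear window seen in shams, typically five minutes, and take the ratio at each recovery time.

The premises have mixed support across laboratories, so check that euthanized shams clear nearly as fast as live ones and known immotile mice scarcely clear. Slow shams suggest chilling, delay or cannula damage. The ratio is not established for distal airways or as proportional to partial ciliary function.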